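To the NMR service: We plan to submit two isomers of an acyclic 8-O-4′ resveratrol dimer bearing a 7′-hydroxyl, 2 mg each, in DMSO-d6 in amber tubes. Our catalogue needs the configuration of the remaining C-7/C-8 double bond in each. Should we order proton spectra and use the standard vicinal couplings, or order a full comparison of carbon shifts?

Reply: You would be relying on stock numbers, which can mislead when they come from a system unlike yours. An oxidant dose that bacteria survive in liquid, for example, can leave agar plates bare. These very dimers suffer from that at C-7′/C-8′, where the neolignan threo/erythro rule fails in DMSO. Both isomers give about 6.3–6.4 Hz, probably because the single bond rotates, so that assignment takes carbon shifts and an acetone check.

Such a failure needs the geometry in your sample to differ from that behind the reference values. You are asking about a stilbene double bond, which cannot rotate freely and whose reference couplings come from stilbenes themselves.

Order the proton spectra in DMSO-d6 as planned. We will find the two olefinic doublets, read their splitting, and report about 16 Hz as E and about 12 Hz as Z.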